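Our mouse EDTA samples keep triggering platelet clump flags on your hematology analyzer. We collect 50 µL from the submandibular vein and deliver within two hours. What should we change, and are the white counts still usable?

The likeliest cause is clotting that starts during collection, since mouse platelets activate quickly on skin and fur. Your two-hour delivery is fine. Treat flagged white counts as provisional, because clumps can be counted as leukocytes and distort the differential, while platelets read falsely low.

I would make these changes, in order:

1. Use a fresh 4 or 5 mm lancet and let free-flowing drops fall straight into the tube, without scraping or squeezing.
2. Mix immediately by gently flicking and inverting about ten times, since 50 µL can cling to the wall and miss the EDTA.
3. Match the tube to the volume. Many microtubes need at least 250 µL, so try an EDTA-coated collector made for 50 to 100 µL.
4. Keep samples at room temperature, because chilling encourages clumping.

For samples already flagged, request a same-day smear, including the feathered edge. If clumps are sparse and the smear estimate and scattergram agree with the count, the white count is usually usable. With large clumps, get a manual chamber count and differential. Discard anything with a visible clot.

If flags persist, compare a few saphenous bleeds collected into EDTA capillaries, or use vena cava blood at terminal time points. Stick to one site within a study, as white counts vary by site.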